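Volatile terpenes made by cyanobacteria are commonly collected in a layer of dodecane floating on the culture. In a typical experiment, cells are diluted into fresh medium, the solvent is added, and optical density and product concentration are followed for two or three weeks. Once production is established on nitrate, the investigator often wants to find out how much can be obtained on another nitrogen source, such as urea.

A change of medium calls for a fresh test of solvent tolerance. Dodecane that scarcely affects nitrate cultures can inhibit sparse cultures on urea. Immediate addition then saves what is probably very little terpene at the expense of the growth needed for later production.

Prepare three treatments in triplicate: 20% (v/v) dodecane at inoculation, the same amount after 72 hours, and no dodecane. Run all three on both nitrogen sources, supplying 2 mM nitrate per 1 mM urea. Express growth under solvent as a fraction of solvent-free growth in the same medium. Values near one for immediate addition give no reason to wait, while clearly lower values mark a sensitive culture.

Select the schedule by total recovery, because yield per cell can mask poor growth:

Titer = (overlay concentration × remaining overlay volume + product previously sampled) ÷ culture volume.

Support for the 72-hour interval is confined to one strain and one solvent, so its benefit must be measured locally. Persistent inhibition warrants trying a longer wait or a heavier inoculum.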